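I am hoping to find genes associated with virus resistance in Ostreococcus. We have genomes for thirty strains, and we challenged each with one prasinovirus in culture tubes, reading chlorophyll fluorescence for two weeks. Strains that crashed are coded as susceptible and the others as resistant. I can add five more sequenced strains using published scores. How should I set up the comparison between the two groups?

Check the labels before comparing genomes. Your resistant group may contain strains that this virus clears in soft agarose, because liquid culture can miss much of the lysis seen on less susceptible hosts. Mixing those strains with double negatives could blur an association or change its meaning.

Retest all thirty-five both ways, since lysis occasionally appears only in liquid and published scores may no longer hold. Share lysate, starters, light and temperature between formats. Spot duplicate 3 µl drops onto exponential cells in 0.15% agarose and grade clearing after seven days. Alongside, combine about 10^6 cells and 10^7 particles per ml, and inspect fifteen-day fluorescence curves relative to controls.

Calculate ln(final/initial particle concentration) even for healthy-looking tubes, and verify rises by titrating on the isolation host against a cell-free control. For conflicting results, run a dilution series and look for individual plaques, because concentrated lysate might clear cells without replicating.

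Then analyse plate lysis, liquid lysis and virus production as three traits. Mark repeatable conflicts as assay-dependent, and describe double negatives as having no detected lysis. State which trait each candidate gene tracks.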